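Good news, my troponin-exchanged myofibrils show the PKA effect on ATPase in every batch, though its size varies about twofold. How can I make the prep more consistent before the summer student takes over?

My best bet is variable exchange, together with how phosphorylated the troponin I is afterwards, since both set how much PKA has left to do. Run saved samples from your strongest and weakest batches on an ordinary gel for exchange (if the two troponins resolve) and on Phos-tag before and after PKA.

- If exchange differs, fix the myofibril concentration, time and temperature, and use single-use aliquots of one troponin lot. About 10 to 20 µM overnight at 4 °C is a reasonable standard.
- If starting phosphorylation differs, pool tissue and standardise harvesting. In fresh preps exchanged with ATP, retained kinases may also phosphorylate the incoming troponin, even at 4 °C. Suspect this if there is more phosphate than the remaining native protein can explain. Should the variation persist, treat with lambda phosphatase after exchange and wash it out just before PKA.
- If final phosphorylation differs, aliquot one PKA lot, use fresh ATP and DTT, and incubate until phosphorylation plateaus.
- If the gels match, suspect the calcium buffers. On the steep part of the curve, 0.1 pCa unit can change the effect substantially, so freeze one large batch with the pH set at assay temperature.

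Split each prep into paired PKA and mock tubes, and report the shift in pCa50 if you aren't already, since it is insensitive to errors in protein concentration. Have the student run one batch alongside you, resuspending before every draw with a wide-bore tip, because myofibrils settle quickly.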